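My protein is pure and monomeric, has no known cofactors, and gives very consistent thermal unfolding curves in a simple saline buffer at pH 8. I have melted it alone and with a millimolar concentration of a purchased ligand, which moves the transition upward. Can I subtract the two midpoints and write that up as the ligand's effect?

Subtracting now could credit the ligand with stabilization from contaminating metal, and your baseline could be inflated too. Even non-metalloproteins capture metals such as zinc from reagents, including ligand stocks. Only a comparison will show whether yours has. Treat protein, ligand and buffer separately for an hour with buffer-equilibrated Chelex, about 50 mg/mL. Remove it, recheck pH and concentration, and repeat both melts in triplicate beside untreated controls. Suspect metal if treatment lowers Tm beyond scatter. Report Tm(treated, with ligand) − Tm(treated, alone), since a surviving shift supports metal-independent binding.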